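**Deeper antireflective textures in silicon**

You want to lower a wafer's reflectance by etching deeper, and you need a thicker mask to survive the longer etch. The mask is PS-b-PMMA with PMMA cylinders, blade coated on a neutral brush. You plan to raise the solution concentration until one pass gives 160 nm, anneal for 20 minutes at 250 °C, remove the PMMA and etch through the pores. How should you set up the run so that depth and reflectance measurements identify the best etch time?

Depth and reflectance readings come from a texture that forms wherever the plasma reaches silicon. It gets there through pores left by the PMMA, so both readings depend on cylinders that run straight through the mask. A single 160 nm coat gives randomly oriented cylinders, and your anneal will leave them that way. The resulting poor texture is easily blamed on the etch or on excessive mask thickness. Yet the same thickness, applied as two 80 nm coats, gives vertical cylinders from top to bottom. Make that change before tuning the plasma.

1. Confirm that PMMA is the minority block in your batch. Polystyrene cylinders respond in the opposite way, standing in a single coat and lying flat in a double one.
2. Prepare 1–3 wt% polymer in toluene. With a gap near 50 µm, adjust the blade speed within 15–35 mm/s to obtain an 80 nm dry film.
3. Let the first coat dry, then apply another 80 nm.
4. Check on a spare piece that the film is uniform and totals 160 nm. Toluene can redissolve the lower coat, so adjust the settings if much of it is being lost.
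5. Anneal for 20 minutes at 250 °C, and inspect a cleaved edge to verify that the cylinders reach the substrate.
6. Remove the PMMA, clear the brush from the pore bottoms, and measure depth and reflectance over a range of etch times.
7. If you later need a third coat, another polymer or any other change of recipe, prepare a few single-coat and recoated films at equal measured thickness. Anneal them together and compare cross-sections. A match permits either route for that recipe alone, while a reproducible difference means specifying the route that gives the structure you need.

For this wafer, put "two coats, 80 nm each" on the run sheet and optimize the etch with that mask.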